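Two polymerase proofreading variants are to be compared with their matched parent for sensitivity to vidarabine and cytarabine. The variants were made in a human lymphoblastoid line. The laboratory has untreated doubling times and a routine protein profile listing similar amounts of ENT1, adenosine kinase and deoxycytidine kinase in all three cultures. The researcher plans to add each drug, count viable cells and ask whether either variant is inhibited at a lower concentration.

Run the ordinary dose response on the cells as they are. This follows from how inhibition arises.

A nucleoside must cross the membrane and be phosphorylated before it can disturb replication. A growth assay can therefore reveal polymerase differences only if those earlier steps work.

In budding yeast on defined medium lacking thiamine, adenine, uracil and leucine, the chain stalls mainly at the first phosphate, which is why yeast is given human adenosine kinase and deoxycytidine kinase. These cultures are human and already make both enzymes, along with a transporter. There is no missing step to supply.

Seed equal numbers of cells, apply a dilution series of each drug and include vehicle controls. After a few doublings, calculate for each line:

Relative growth = viable count with drug / viable count with vehicle.

Fit the curves and compare the concentrations giving half the control count, using independent repeats and allowing for any difference in doubling time. A reproducibly lower value can be read in the usual way, as greater sensitivity.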